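**Background**

Someone measuring how engineered bacteria capture non-infectious virus particles would expect particles lacking the targeted envelope protein to make a perfect blank. However, these can stick nonspecifically more than the complete particles do, probably through sugars binding to the bacteria. Subtracting their signal makes capture look weaker than it is.

More generally, removing the feature of interest doesn't guarantee that what remains does nothing.

**Exercise**

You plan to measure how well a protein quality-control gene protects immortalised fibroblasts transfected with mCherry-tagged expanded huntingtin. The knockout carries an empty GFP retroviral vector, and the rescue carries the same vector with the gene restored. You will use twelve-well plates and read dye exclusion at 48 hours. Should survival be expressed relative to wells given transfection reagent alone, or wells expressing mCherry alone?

**Solution**

The tag, like the stripped particle, retains much of the treatment, so correcting for it can remove part of the effect sought. Here the counterpart of stickiness is death from overexpression. Proteostasis-deficient cells carrying a GFP vector can be killed by a fluorescent tag that rescued cells tolerate. Only the knockout's denominator then falls, inflating its apparent survival and hiding the gene's benefit. Non-expanded huntingtin can mislead in the same way.

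Choose reagent alone. For each line, plate reagent without DNA, mCherry, non-expanded huntingtin and expanded huntingtin. Gate transfected wells on mCherry, omit that gate for reagent-only wells, and check that the conclusion survives identical gating throughout. Calculate V(construct)/V(reagent only), where V is the viable fraction, for all three constructs. If mCherry scores near one in every line, it becomes a reasonable denominator. If not, retain reagent alone and display both controls beside the expanded protein.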